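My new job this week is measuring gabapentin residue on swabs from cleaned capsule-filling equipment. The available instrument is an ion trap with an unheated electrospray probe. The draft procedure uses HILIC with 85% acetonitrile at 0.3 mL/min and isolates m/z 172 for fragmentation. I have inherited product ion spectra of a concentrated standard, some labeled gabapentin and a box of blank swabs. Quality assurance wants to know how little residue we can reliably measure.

Ordinarily I would keep 172 and increase the nebulizing gas until total signal peaked, but that could remove the very ion I am isolating. In an unheated, acetonitrile-rich spray, more gas and faster LC flow can divert an amine almost wholly into its acetonitrile adduct. Mine would be at 213, and the trap would discard it during isolation.

So I will begin with full scans of column injections, logging both intensities across gas settings and pump rates. I will try stronger drying too, without counting on it to recover 172. Should 213 remain the main ion, it becomes my preferred precursor. I want a skeletal fragment, since shedding solvent is not very selective, and the trap may need another fragmentation stage to provide one. The labeled compound gets the same treatment, and I will calibrate on area ratios at fixed settings.

This might buy a severalfold lower limit, but I am borrowing from limited evidence on another compound and instrument. Spiked swabs will decide between the precursors, and I will verify accuracy and precision at whatever limit I report.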